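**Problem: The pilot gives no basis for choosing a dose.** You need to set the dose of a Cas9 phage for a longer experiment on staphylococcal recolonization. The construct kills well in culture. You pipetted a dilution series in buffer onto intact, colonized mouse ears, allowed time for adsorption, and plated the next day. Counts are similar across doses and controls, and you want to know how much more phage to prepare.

**Likely cause.** The usual response is to raise the dose, but extra phage cannot keep skin wet. Droplets evaporate in around 15 minutes, and bacteria probably need hours of moisture after adsorption to express Cas9 and be killed.

**Remedy.** Repeat the series in a phage-compatible hydrogel, with matching non-targeting controls. Confirm that sites stay moist as long as killing takes in culture, adding gel or non-absorbent covers to all groups if necessary. Choose the dose from that curve. Support for this fix is narrow, so verify it against buffer.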